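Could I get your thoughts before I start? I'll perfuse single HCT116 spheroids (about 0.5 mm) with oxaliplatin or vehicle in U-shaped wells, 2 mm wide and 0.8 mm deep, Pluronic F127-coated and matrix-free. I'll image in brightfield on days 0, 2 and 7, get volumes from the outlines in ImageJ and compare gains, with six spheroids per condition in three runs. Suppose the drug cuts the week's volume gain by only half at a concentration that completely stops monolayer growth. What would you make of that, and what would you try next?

A brightfield outline measures the space occupied by living cells, dead material and gaps, so the question is whether fully arrested spheroids could still appear to gain half as much as controls.

Flattening is one route. If controls grew from 0.5 to roughly 0.8 mm, treated spheroids would reach about 0.68 mm. Producing that outline without growth would require their height to fall to about 0.27 mm. Such collapse is unlikely for compact HCT116 spheroids in roomy, non-adhesive wells.

Enlargement of arrested cells or looser packing is another route. In this example it would have to expand the entire spheroid about 2.5-fold, despite drug-induced cell loss. Some contribution is plausible, but a complete explanation is unlikely unless controls grow little or treated outlines become ragged.

The likeliest reading is that the spheroids really are less sensitive than monolayers, as expected with slowly cycling, hypoxic interiors and drug gradients. Halved volume gain does not mean that half the cells died. Next, run a concentration series in both formats with matched exposure schedules, adding endpoint viable cell counts and sections stained for EdU and cleaved caspase-3. Continued EdU incorporation would confirm escape from arrest, and staining for platinum–DNA adducts would help separate poor penetration from tolerance.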